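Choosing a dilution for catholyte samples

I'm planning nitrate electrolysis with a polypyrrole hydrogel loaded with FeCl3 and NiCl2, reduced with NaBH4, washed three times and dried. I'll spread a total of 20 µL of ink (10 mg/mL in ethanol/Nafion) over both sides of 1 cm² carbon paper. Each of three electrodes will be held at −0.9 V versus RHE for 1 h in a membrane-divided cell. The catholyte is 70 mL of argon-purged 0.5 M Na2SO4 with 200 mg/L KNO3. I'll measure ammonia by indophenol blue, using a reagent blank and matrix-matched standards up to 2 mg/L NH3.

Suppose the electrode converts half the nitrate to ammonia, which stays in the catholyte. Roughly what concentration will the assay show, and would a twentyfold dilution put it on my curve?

I'll follow the nitrogen, which starts as 200 mg/L KNO3, or 1.98 mM nitrate. The 70 mL holds about 138 µmol, so 69 µmol becomes ammonia. At eight electrons each, that takes about 53 C, or 15 mA over the hour, which is plausible for this electrode.

Each new molecule enters unbuffered sulfate that is turning alkaline as reduction consumes protons, so much of it will be free NH3. I'm taking it as retained during electrolysis, but could it escape while waiting for the assay? Ammonia is very soluble, and a brief transfer into a capped vial should lose little. It would take prolonged open standing or sparging to matter. After twentyfold dilution, the sample's alkalinity is small beside that of the indophenol reagents, and either form of ammonia reacts.

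Could it be joined by ammonia from the polypyrrole? The ink deposits only 0.2 mg of solid, containing at most roughly 0.04 mg of nitrogen. Even complete conversion would add only about 0.7 mg/L NH3, around 4% of the expected amount, and actual release should be far lower.

I therefore expect 0.99 mM ammonia, or about 17 mg/L NH3, in the catholyte. A twentyfold dilution should read about 0.84 mg/L, comfortably on the curve, and even complete conversion would give only 1.7 mg/L. I'd make 0.50 mL up to 10 mL, keeping the final sulfate concentration the same as in the standards.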